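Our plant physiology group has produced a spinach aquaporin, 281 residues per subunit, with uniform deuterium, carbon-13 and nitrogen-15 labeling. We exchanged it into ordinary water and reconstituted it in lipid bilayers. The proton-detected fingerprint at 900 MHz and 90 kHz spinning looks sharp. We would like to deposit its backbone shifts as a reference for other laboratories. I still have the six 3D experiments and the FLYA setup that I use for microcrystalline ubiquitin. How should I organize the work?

Your chain is nearly four times as long as ubiquitin, and that changes which spectra you need. The six familiar experiments associate carbons only through a shared amide peak. With 281 residues, coincident amides probably blur those associations, while each carbon match offers several possible neighbors. Automation may place only a quarter of the sequence despite sharp lines. Reserve time from the beginning for one additional pair, which may bring you to about half.

1. Start with (H)CANH and compare its peak count with the sequence. Buried helices may have retained deuterium at their amides, and no added dimension restores signals lost to incomplete exchange or motion.

2. Acquire the longer experiments briefly to work out how much time each needs, and finish the standard six.

3. Given enough sensitivity, add the 4D pair, with nonuniform sampling if useful. (H)COCANH connects amide i to CO(i) and CA(i), and (H)(CO)CACONH connects it to CO(i−1) and CA(i−1). You then match two carbons as a unit.

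4. Alternatively, add (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These 3D spectra connect amide i to N(i−1) and N(i+1), respectively, and avoid carbon matching. Whichever pair you choose, collect both members.

5. Enter the experiments in FLYA's library. Run ten calculations with a population of 50 and 15,000 iterations, allowing 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen.

6. Keep shifts reproduced in eight or more runs. Score only stretches of at least two residues that each have two or more assigned backbone atoms.

7. Repeat with some peak lists withheld. Once coverage flattens, continue manually, since more spectra will probably contribute little.

8. Before deposition, inspect every automated stretch, ideally in the 4D data, because agreement between runs does not prove correctness.

The coverage estimates have a narrow basis and may not carry over to a helical protein, so let step 7 be your guide.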